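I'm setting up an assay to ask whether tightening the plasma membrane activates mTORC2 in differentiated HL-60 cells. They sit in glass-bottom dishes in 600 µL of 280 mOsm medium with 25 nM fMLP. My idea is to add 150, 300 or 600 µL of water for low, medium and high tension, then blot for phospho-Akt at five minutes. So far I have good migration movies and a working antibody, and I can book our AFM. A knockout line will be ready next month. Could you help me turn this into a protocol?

Your three conditions may all have about the same tension. Even the strongest reaches only 140 mOsm, which stimulated HL-60 cells can offset well enough to leave tether force and polarity unchanged. Spend your first AFM session finding where that compensation gives out.

1. Extend the range. The water required is V(C₀/C − 1), where V is your starting volume and C₀ and C are the initial and target osmolarities. Add 600, 1,000 or 1,800 µL for 140, 105 or 70 mOsm. Include 25 nM fMLP throughout, and run a medium-only control.
2. Watch the cells. If they keep their leading edges, they are probably still compensating.
3. Measure individual cells before the addition and again about five minutes later. Press a concanavalin A-coated cantilever against each at 100 pN for 5–10 seconds, pull back 10 µm, and wait. Record the force step when the tether snaps.
4. Discard multistep traces, which reflect multiple tethers, and tethers surviving beyond 15 seconds, which acquire polymerized actin.
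5. Obtain apparent tension from T = F²/(8π²B), treating B as constant at 2.7 × 10⁻¹⁹ J. Expect force to go from around 40 pN to 55–60 pN at 70 mOsm.
6. Use the least dilution that dependably raises force within cells for your Akt S473 blots. WAVE2 leaving the membrane is a useful supporting sign.
7. Because so much water has other effects, confirm any signaling change with a 40% radial substrate stretch. Plate its controls on an already stretched substrate.
8. When the knockout arrives, compare it with the parental line before the shock too. Different starting tensions can end up alike at 70 mOsm.

Please treat these doses as starting points. Support for the flat response at 140 mOsm is thin, small or transient rises remain possible, and other groups' findings are mixed. Check it in your dishes, and repeat the series if you change the medium, stimulation or timing.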